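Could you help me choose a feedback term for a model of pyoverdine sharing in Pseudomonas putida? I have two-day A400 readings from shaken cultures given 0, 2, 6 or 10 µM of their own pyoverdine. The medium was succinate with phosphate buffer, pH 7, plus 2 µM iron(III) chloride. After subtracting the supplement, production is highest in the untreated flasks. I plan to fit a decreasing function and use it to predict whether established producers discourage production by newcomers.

Collect one more series before fitting, because these data cannot settle the sign of the feedback. Your untreated cells are iron-starved. Added pyoverdine relieves that starvation, which can conceal induction and send your prediction in the wrong direction.

1. Put 0, 1, 2, 6 and 10 µM pyoverdine into iron-free medium.
2. Afterward, add freshly made, filtered ferrous sulfate to 2 µM. Despite oxidation, this can repress background synthesis for two days with no chelator. Repeat your ferric series concurrently.
3. Use a small inoculum, shake for two days, and convert supernatant readings to net µM as A400/0.019 minus the supplement, assuming a 1 cm path.
4. Require growth with negligible pigment at zero dose in the ferrous series, adjusting to the lowest repressing iron level if necessary. Evidence beyond a single strain is lacking.
5. Check that 1 µM iron alone represses, so that sequestration is unlikely to explain a response to 1 µM pyoverdine.

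If production now rises, model induction and iron repression separately. Consider tying induction to the iron-pyoverdine complex, while treating that mechanism as an assumption.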